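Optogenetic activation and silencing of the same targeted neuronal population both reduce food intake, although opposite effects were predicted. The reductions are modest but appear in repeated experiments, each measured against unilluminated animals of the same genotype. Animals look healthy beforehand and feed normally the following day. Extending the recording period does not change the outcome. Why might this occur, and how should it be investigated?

The likeliest explanation is that illumination itself reduces feeding. Both experiments compare lit with unlit animals, so neither separates the neuronal manipulation from visual distraction, aversion or heating. A modest, reversible reduction with either opsin fits this well, and longer recordings would not remove the confound.

Test this first with opsin-negative animals, with and without light, matching the wavelength, power and pulse pattern of each experiment. Use fluorophore-only animals with identical surgery for rodents, or parental and no-retinal controls for flies. Run them alongside the experimental groups, with matched deprivation and time of day and counterbalanced session order. Test the interaction between opsin and illumination, with enough animals to resolve a modest difference. If controls reduce intake equally, light accounts for the result. Then use the lowest effective power and duty cycle, shield stray light or add a constant masking light, and repeat, since the artefact could be hiding a real effect.

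If the reductions exceed those in controls, check that each tool does what is intended. Strong activation can cause depolarisation block, chloride-conducting opsins can excite axon terminals, and intermittent inhibition can produce rebound firing. Record from the cells under the actual protocol, then try lower stimulation frequencies, a soma-targeted inhibitor or a ramped light offset as appropriate.

If both tools work, the result may be real. Feeding may depend on patterned activity that either manipulation disrupts, or the population may contain subgroups with different roles. Score video for latency to eat, bout number, bout length and locomotion, because similar totals can conceal different causes, such as activation provoking movement while silencing shortens meals. Triggering light before or during bouts tests timing, and narrower targeting tests for subgroups.

Should the light effect prove unavoidable, use a method that needs none, such as chemogenetics in rodents with drug-treated, receptor-negative controls, or adult-restricted Kir2.1 in flies.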